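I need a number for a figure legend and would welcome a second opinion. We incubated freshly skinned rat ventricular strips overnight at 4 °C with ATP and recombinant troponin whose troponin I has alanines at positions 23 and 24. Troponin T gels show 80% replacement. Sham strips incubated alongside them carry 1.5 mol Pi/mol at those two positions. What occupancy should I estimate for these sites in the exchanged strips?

The usual estimate is simple dilution, and its weakness is that it assumes the incoming protein stays unphosphorylated. With wild-type troponin, fresh tissue and a night in ATP, that can fail, probably because kinases remain active in the skinned muscle. Alanine cannot accept phosphate, however, so the assumption holds at the sites you are asking about.

Multiply the native fraction remaining by its phosphorylation level: (1 − 0.80) × 1.5 = 0.3 mol Pi/mol of total troponin I. Your sham strips supply the right starting value because their native protein has been through the same night.

Label the number as an estimate for positions 23 and 24, and give the replacement fraction beside it. To confirm it, blot sham and exchanged strips with an antibody specific for phosphorylation at those sites and normalise to total troponin I. Expect about a fifth of the sham signal.

You can continue with your normal protocol. Treating with phosphatase would needlessly alter the other myofilament proteins.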